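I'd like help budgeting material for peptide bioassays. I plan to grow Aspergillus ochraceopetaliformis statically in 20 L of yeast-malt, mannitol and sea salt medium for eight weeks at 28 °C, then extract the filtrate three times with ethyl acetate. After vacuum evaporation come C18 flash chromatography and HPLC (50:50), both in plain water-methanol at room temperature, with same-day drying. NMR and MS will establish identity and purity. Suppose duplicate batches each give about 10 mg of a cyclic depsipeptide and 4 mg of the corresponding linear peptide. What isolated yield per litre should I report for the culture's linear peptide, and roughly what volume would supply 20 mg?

A cyclic depsipeptide contains at least one ester bond in its ring. Hydrolysing that bond gives the corresponding linear hydroxy acid, 18 Da heavier. Ring opening is promoted by base, strong acid, heat or esterases, and a fungus can also release the linear chain directly from its peptide synthetase.

With both forms in hand, it is natural to ask whether the aqueous chromatography made the linear one. To account for 4 mg alongside 10 mg, nearly 30% of the original cyclic material would have had to open during purification. Ordinary unactivated esters hydrolyse near neutral pH and room temperature over roughly months to years. Yours will spend hours in water-methanol, with no added acid or base, and will be dried the same day. That exposure is far too mild to explain such a conversion. An ester reactive enough to open in this solvent should also give some methyl ester, 32 Da heavier than the ring, which your MS and NMR would readily distinguish from the free acid.

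You can therefore treat the linear peptide as a product of the culture. Whether it is released directly or forms in the broth during the eight weeks makes no difference to your budget, since the same cultivation should supply it again.

**Report an isolated yield of about 0.2 mg/L**, from 4 mg per 20 L batch. The corresponding figure for the cyclic compound is 0.5 mg/L.

**For 20 mg of linear peptide, you need roughly 100 L**, or five batches of the present size, which should also provide about 50 mg of the cyclic peptide. Purification losses are already included in these figures. Scale up by adding vessels of the same shape and fill depth so that aeration of the static cultures stays comparable. If 20 mg is a firm minimum, a sixth batch would give a sensible margin.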